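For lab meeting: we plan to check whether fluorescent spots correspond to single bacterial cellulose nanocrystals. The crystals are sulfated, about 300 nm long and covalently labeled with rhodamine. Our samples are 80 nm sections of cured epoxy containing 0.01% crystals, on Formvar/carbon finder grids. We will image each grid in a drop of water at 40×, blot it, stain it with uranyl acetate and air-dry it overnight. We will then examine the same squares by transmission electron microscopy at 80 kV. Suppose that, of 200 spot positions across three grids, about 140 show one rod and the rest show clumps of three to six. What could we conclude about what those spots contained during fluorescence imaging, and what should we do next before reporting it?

The first worry is that blotting, staining and drying created the clumps after fluorescence imaging. That can happen to free nanocrystals, but yours are locked in cured epoxy, which neither water nor uranyl acetate dissolves. The beam may shrink a section, but it cannot gather separate rods into bundles.

Could unrelated crystals simply share a spot? Assuming a numerical aperture of 0.75 and emission at 580 nm, resolution is about 0.61 × 580/0.75, or 470 nm, so neighbors could merge. However, chance overlap that left most spots single would produce more pairs than triples. You would have groups of three to six and no pairs, which favors real aggregation before the resin cured.

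The more important comparison is the 300 nm crystal against the 80 nm section. A rod fits entirely only if its tilt is below arcsin(80/300), about 15 degrees. Many rods will therefore be cut segments, and some may have had partners in the next section. That limits claims about dispersion in the block, but both microscopes still see the same slice.

Finally, uranyl acetate may reveal surface rods better than buried ones, so there is a risk that an apparent single has an unseen companion.

I would conclude that about 140/200, or 70%, of spots contained one detectable crystal or segment during fluorescence imaging, and that the rest were already clumps. A spot therefore cannot be assumed to be one crystal. I am very confident that the clumps predate drying, and less sure of the exact percentage.

Before reporting, take tilt series of a subset of apparent singles, including the brightest, to look for hidden companions. I expect most to remain single. Then report the proportions for each grid, describing them as counts within 80 nm sections.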